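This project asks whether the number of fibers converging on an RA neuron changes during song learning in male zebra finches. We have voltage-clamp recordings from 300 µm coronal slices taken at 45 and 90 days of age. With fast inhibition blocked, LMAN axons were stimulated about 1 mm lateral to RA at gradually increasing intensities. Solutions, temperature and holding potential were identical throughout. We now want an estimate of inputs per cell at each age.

Graded responses arise as stronger shocks recruit more of the axons that remain continuous within the slice. The plateau therefore reflects both the bird's wiring and what the blade spared.

**Suitability of the slices.** Avoidable loss is a concern when HVC inputs are counted in straight parasagittal sections, where a tilt near 26° may save more fibers. That angle belongs to the HVC pathway. Our stimulated axons come from LMAN, for which coronal sections and a lateral electrode are appropriate. We will analyze the recordings as collected.

**Measurements.** We will take single-fiber amplitude from successful trials at intensities where 25–75% of stimuli fail. A plateau will qualify as maximal only if it holds at three times the intensity.

**Estimate.** Inputs per cell will equal maximal current divided by the mean single-fiber current for that age. As a cross-check, we will average the within-cell ratios of single-fiber to maximal current and take the reciprocal.

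**Reporting.** Age comparisons will group cells by bird. As with any slice estimate of this kind, the counts assume linear summation and are lower bounds.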